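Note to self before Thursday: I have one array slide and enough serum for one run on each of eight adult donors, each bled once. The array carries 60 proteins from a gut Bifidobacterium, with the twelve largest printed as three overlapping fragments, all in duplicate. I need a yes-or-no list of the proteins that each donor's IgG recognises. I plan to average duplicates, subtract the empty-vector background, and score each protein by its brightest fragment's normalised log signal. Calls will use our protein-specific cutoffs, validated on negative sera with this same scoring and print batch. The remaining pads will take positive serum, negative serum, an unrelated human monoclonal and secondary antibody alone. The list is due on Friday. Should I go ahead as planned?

With one slide and no spare serum, I want to know whether anything besides donor antibody could turn a no into a yes. What catches my eye is taking the brightest fragment. The twelve large proteins get three chances at a high noise reading, while the others get one, so a shared cutoff would favour large proteins. But each protein has its own cutoff, validated on negative sera with this very scoring. The advantage of taking a maximum is already built into the threshold. Averaging the fragments instead could dilute a real epitope present on only one, and would invalidate the cutoffs.

Proteins also differ in how much is printed and how sticky they are. The cutoffs come from the same print batch, and I am not ranking proteins by brightness, so that does little harm. Donors differ in antibodies against the expression background, which is what the empty-vector subtraction addresses. The unrelated monoclonal and secondary-only pads will reveal nonspecific IgG or detection reagent binding, and the positive and negative sera will show whether Thursday's run behaves as expected.

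Could ordinary exposure to bifidobacteria spoil the negatives? Most adults have met these organisms, so arbitrary healthy sera might set thresholds too high. But I have cutoffs validated on negative sera, and nothing suggests those were misclassified. Antibodies raised against related bacteria might bind too, yet that still counts as IgG recognising the protein.

A single bleed can't tell me when a response arose or whether it lasts, and printed proteins may lack some native epitopes. Neither changes the job, which is to list what each sample detectably recognises on this array. Duplicate spots aren't independent donors, but I only average them. Eight sera and four controls take twelve pads, all on one slide, so there is no slide difference between donors either.

I'm confident the design covers the differences that could distort these calls. I'll go ahead unchanged on Thursday and deliver the list on Friday.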